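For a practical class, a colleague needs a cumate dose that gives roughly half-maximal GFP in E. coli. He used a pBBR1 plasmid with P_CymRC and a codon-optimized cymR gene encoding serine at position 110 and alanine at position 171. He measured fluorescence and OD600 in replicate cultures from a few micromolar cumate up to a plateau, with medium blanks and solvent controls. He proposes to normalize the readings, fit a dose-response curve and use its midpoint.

Curves like these arise because cumate releases CymR from its operator, allowing more GFP to be made until output levels off. With P_CymRC on pBBR1, it is worth checking which repressor is present. The evolved CymR^AM carries S110G and A171V, which lift the baseline and narrow the useful dose range. When tight, graded control is needed, those positions should be restored to the wild-type residues.

His gene already encodes Ser110 and Ala171, so that source of extra leak is absent. He can keep the construct and analyze the data as proposed.

For each well, he should calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600). He can then fit a sigmoidal curve with a free baseline and plateau, inspect the residuals, and read off the concentration halfway between the two levels. His solvent controls anchor the bottom, and his saturating doses anchor the top. That concentration is a suitable dose for the class, provided the students use the same strain, medium and induction time.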